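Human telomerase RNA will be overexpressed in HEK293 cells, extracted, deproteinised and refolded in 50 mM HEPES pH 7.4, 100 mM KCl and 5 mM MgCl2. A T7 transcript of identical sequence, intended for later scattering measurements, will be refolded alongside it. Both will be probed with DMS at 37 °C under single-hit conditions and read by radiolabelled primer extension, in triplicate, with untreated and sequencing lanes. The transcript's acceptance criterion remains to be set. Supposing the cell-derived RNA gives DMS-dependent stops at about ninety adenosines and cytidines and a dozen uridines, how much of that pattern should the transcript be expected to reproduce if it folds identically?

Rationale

The criterion should count only signals that two identically folded molecules would necessarily share. Bound proteins are an unlikely source of disagreement, since the cellular RNA is deproteinised and both samples are refolded in the same buffer. Extra terminal nucleotides from T7 polymerase, or incomplete processing in cells, would chiefly affect the ends, and the extreme 3′ end is unreadable by primer extension anyway. Natural polymerase pauses, including those at the G-rich 5′ region in potassium, appear in the untreated lanes and are already excluded from DMS-dependent stops.

The uridines need more explanation. DMS reports mainly on exposed adenosine N1 and cytidine N3. Uridine N3 must lose its proton to react, so at pH 7.4 ordinary uridines should give only faint signals. A dozen distinct stops therefore suggest either unusual local environments, which an identical fold would reproduce, or bases that are chemically different from uridine.

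The second possibility is credible because identical sequence does not guarantee identical composition. Telomerase RNA made in human cells can carry pseudouridine, whereas a T7 transcript made with ordinary nucleotides has none. Pseudouridine reads as uridine in sequencing lanes and does not normally halt reverse transcriptase, so neither control would expose it. It does, however, have an additional ring NH and different ionisation and methylation behaviour, making it a plausible source of DMS-dependent stops. Some laboratories' results support that connection, while others do not. Overexpression may leave sites only partly modified, but a modified fraction could still yield bands. Their absence from the transcript would then say nothing about its fold.

An identically folded transcript should therefore reproduce essentially all ninety adenosine and cytidine stops, within replicate scatter, and few or none of the uridine stops, giving roughly 88% of the total pattern. Confidence is high for the first part and moderate for the second, as pseudouridine is inferred here. Acceptance will rest on normalised adenosine and cytidine reactivities agreeing about as well between the RNAs as between replicates, with uridines recorded but left out of the score.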